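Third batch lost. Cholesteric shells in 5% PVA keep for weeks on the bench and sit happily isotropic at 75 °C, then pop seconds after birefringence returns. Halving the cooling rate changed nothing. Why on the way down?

My best bet is your PVA grade, so check the bottle. Shells in the usual 80 to 89% hydrolysed PVA can survive heating yet burst as order returns. The reason is uncertain, but leftover acetate groups may enter the isotropic liquid, then get expelled by the growing cholesteric domains, leaving patches of interface unprotected.

Make a small batch with 5% PVA, at least 98% hydrolysed, in both aqueous phases, dissolving it at 90 to 95 °C. Longer chains of the old grade are unlikely to help. Take a video while cooling: isolated bright islands before rupture would point to the PVA, while evenly returning birefringence is a good sign. High hydrolysis also largely removes the anchoring change just below clearing, so if you want the polygons it produces, keep the old grade and don't clear the shells.

If they still pop, or you already use such a grade, they may be becoming lopsided while hot. At 75 °C the cholesteric's elastic support is gone and the viscosity is low, so buoyancy drains one side very thin. Try heating only a degree or two past clearing, holding for seconds, then cooling quickly. Compare that with a portion held for twenty minutes and cooled identically. If the brief hold saves them, make thicker shells and match the core's density more closely to the liquid crystal, using some heavy water if the core floats. You could also test about 1% Pluronic F-127, which may alter the alignment.

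Use one small sealed capillary per trial to spare the batch. Even survivors tend to return with an irregular fan texture that heals very slowly, so if you're only heating to remove defects, anneal five to ten degrees below clearing and avoid the transition altogether.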